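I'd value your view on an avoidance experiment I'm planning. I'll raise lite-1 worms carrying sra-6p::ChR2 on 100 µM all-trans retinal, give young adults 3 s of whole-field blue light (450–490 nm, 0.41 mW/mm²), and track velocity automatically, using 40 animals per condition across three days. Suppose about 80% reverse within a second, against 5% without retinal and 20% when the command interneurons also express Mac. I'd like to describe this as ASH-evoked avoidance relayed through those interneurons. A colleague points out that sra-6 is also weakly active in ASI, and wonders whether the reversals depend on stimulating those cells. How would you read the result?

I'll start with the light and follow it to the scored reversal. Some could warm the worm or trigger its own photoreception, but the intensity is modest, the animals lack LITE-1, and only 5% reverse without retinal. That leaves little room for either route or for spontaneous reversals picked up by the tracker, so nearly all the response passes through channelrhodopsin.

Next I ask which cells receive that current. Whole-field light reaches ASH, but also ASI and the PVQ interneurons, where sra-6 is active too. For ASI to change my interpretation, its weak expression would have to drive or enable much of a 75-point rise in reversals within one second. That fits its biology poorly. ASI mainly modulates feeding, development and locomotor state, and tends to suppress reversals. PVQ is not an established trigger of rapid withdrawal either. ASH, in contrast, is a nociceptor that synapses directly onto the backward command interneurons and produces just this behaviour. ASI might adjust the size of the response, but I doubt that the response depends on it.

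From there the signal reaches the interneurons, and I wonder whether Mac works under this light. It absorbs best in the green, but its spectrum extends well into the blue, so the same pulse can inhibit those cells. Weak activation would leave more reversals, making the fall from 80% to 20% a conservative measure of their role. The remainder could reflect incomplete silencing or parallel routes, and I wouldn't assign it to either.

I would read the result as you do: ASH-evoked avoidance, relayed largely through the command interneurons. I would mention the promoter's weaker expression in ASI and PVQ when describing the strain. An intersectional ASH-only line would formally establish cell specificity, but I would expect it to reverse in much the same way and wouldn't hold up this experiment for it.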